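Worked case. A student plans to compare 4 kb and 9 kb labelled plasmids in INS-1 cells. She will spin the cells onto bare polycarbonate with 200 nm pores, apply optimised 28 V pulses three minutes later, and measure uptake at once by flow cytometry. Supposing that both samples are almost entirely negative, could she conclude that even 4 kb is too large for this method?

Solution. Both samples rely on a brief push to create close contact. Force can bring two surfaces together without making them stick, and a process that needs a tight junction may then fail whatever is sent through it. Here the junction lies between cell and pore, and it probably stays leaky. Both plasmids would score poorly, and she would infer a size limit that she had never tested.

Centrifugation does not make the membrane's chemistry irrelevant. INS-1 cells pulsed within minutes receive very little plasmid on bare polycarbonate, and neither polyvinylpyrrolidone nor fibronectin cures this. Alumina improves delivery dramatically, probably through better early adhesion. She should deposit about 12 nm by atomic layer deposition at 90 °C, confirm uptake of a reference plasmid at her three-minute delay, and then compare sizes on the coated membranes.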